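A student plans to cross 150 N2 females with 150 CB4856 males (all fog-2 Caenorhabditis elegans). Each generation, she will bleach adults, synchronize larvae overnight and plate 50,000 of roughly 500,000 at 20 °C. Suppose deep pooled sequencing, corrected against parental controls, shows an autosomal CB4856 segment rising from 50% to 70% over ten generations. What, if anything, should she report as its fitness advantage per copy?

The first thing I would set against that 20-point rise is drift, since she discards nine larvae in ten. What matters is the number that breed. With 50,000, the standard deviation after ten generations is roughly the square root of (0.25 × 10)/(2 × 50,000), or 0.5 percentage points. Even if uneven mating success cut the effective size to 5,000, it would be only 1.6 points. Drift would need an effective size of a few hundred to compete. The 300 founders add no such bottleneck, because the strains are inbred and every F1 carries one autosome of each pair from each strain.

Next is whether inheritance itself is biased. The direction of the cross starts CB4856 at one third on the X, but autosomes start at one half. These strains also differ at the peel-1/zeel-1 element on chromosome I, but that kills CB4856 homozygotes from heterozygous fathers, pushing in the opposite direction. It cannot create this rise, although it could mask part of the advantage of a linked segment.

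That leaves selection. Frequency change slows as an allele becomes common, so she should work in odds. These go from 1 to 2.33, and ln(2.33)/10 is 0.085 per generation, a relative fitness of about 1.09 per copy. That moves the frequency roughly two points per generation, against a few tenths of a point from drift. If her ten generations include the uniformly heterozygous F1, nine rounds of selection give about 1.10.

She should report an advantage of roughly 9% per copy per generation (s ≈ 0.09), assuming constant, multiplicative effects. It is the net advantage of the CB4856 segment over its N2 counterpart under her regime of obligate outcrossing, bleaching, overnight larval starvation and growth at 20 °C.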